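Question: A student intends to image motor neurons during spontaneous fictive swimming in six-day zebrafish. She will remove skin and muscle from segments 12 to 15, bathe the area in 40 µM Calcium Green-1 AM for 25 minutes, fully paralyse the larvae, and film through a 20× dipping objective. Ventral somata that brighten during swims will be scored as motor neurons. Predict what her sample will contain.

Model answer: Movement artefacts are the obvious concern, but paralysis prevents contraction. More important is that a stain with no preference for cell type is being asked to mark one type. Any specificity must then come from which cells can reach it, and surgery changes that.

With muscle in place, the dye probably enters by way of motor axons. Her dissection may interrupt these while exposing interneurons directly, so the sample could omit motor neurons and include impostors. Her scoring rule would not catch this, because some interneurons are also ventral and active during swims.

She should peel just the skin from both sides, keep the muscle intact, and extend the 40 µM bath to a full hour, shielded from light, since shorter loading may give dim somata. Limited evidence with Rhod-2 as a proxy suggests that she can then expect about 84% of local motor neurons to load, with about 5% of dyed cells off target and little sensory labelling.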